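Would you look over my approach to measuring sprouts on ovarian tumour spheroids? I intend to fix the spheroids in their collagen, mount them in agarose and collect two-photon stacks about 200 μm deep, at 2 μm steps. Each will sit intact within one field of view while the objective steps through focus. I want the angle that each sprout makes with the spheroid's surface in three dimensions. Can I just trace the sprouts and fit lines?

Yes, trace them in the stacks as acquired.

Angles need more care when a volume is assembled from a block that is sliced during imaging. With agarose-embedded tumours on the TissueCyte 2000 serial two-photon system, the top and bottom planes end up displaced sideways by as much as a few hundred microns, so upright structures look slanted. Pressure from the blade is one suspected contributor, and stitching each plane separately from tiles is another.

Your spheroids stay whole and fit in a single field. With no cuts and no tiles, neither explanation applies, and you have an ordinary optical stack.

1. Convert voxel coordinates to microns using your usual lateral and axial calibration.
2. Segment the spheroid body, and trace each sprout from base to tip.
3. Fit a line to the trace to obtain its unit direction u, and find the unit surface normal n at its base.
4. Calculate the angle to the surface as arcsin(|u·n|).

Summarise the angles for each spheroid and report them directly.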